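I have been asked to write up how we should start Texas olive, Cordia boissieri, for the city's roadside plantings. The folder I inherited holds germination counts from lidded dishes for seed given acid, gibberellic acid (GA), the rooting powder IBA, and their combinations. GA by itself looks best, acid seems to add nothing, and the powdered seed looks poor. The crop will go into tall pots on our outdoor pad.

I can't cross anything off yet. In draining pots, GA alone may fail while the whole combination succeeds, perhaps because watering removes hormone before it penetrates an intact stone. I'll check in our own pots, comparing untreated seed, each component, acid plus GA, and all three, with about 70 seeds apiece, counting live seedlings for at least two months. If sowing can't wait, I'll keep small comparison groups and give the rest 95% sulfuric acid for 120 minutes, neutralize, wash, dry, soak in 100 mg/L GA for 24 hours, drain, dry, and dust with 3% IBA.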